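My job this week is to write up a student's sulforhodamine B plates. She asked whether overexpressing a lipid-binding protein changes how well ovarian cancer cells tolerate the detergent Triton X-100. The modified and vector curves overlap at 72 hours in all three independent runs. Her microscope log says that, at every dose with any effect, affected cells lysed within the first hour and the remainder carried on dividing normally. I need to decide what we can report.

A protein stain counts attached cells whether or not they are destined to survive. That matters with slow drugs such as carboplatin, where death may still be pending at 72 hours and overlapping curves would send me to a 120-hour exposure. Here, killing finished within an hour, even at partly effective doses, and the survivors kept dividing. Nothing suggests a backlog of dying cells, so I will use these plates. I will calculate the modified-to-vector IC50 ratio with its confidence interval and report no detectable change in detergent sensitivity at 72 hours.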